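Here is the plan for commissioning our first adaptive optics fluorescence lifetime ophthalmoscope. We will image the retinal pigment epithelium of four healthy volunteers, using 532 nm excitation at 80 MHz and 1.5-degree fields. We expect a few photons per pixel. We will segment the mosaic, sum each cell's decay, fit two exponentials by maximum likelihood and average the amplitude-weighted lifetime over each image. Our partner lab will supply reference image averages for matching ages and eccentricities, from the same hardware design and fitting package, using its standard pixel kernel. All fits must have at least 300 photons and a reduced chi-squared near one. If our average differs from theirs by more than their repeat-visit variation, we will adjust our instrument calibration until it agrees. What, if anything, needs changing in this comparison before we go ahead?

With the same hardware design and software, it is tempting to blame any disagreement on calibration, so let's see what else could produce one.

Age and eccentricity are matched. The pulse interval is 1/(80 MHz) = 12.5 ns, so some fluorescence may carry over between pulses, but both labs share that. Any effect of the excitation light on the pigments should also be shared at comparable exposures.

What differs is how we pool photons. We sum whole cells, while they use a pixel kernel, so our fits may contain quite different photon counts. At a few hundred photons, two exponentials are poorly constrained, and even maximum likelihood has a bias that changes with count. The amplitude-weighted lifetime is particularly sensitive to the poorly determined fast component. Pooling also changes which decays get mixed and how cell borders and centres are weighted.

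Do our quality criteria dispose of that? A 300-photon floor doesn't make the counts equal, and a chi-squared near one is compatible with many different parameter sets. Averaging over the image reduces scatter but leaves bias. We could therefore miscalibrate a sound instrument to cancel a difference created by the analysis.

The tolerance is also doubtful. Repeat-visit variation describes the same eyes measured again, whereas our four volunteers are different people from theirs. Matching age doesn't remove individual differences in melanin and lipofuscin.

We should go ahead with two changes. First, for this comparison we should process our raw data with their exact kernel, thresholds and fit settings, at comparable photons per fit, keeping the cell-based analysis for later biology. Second, we should judge agreement against between-person variation and alter calibration only if a lifetime standard independently shows an error.

We can reasonably expect cell and kernel fits of the same images to differ systematically, and the kernel result to lie closer to our partner's, though labs comparing the two methods have had mixed results. The size and direction of that offset are uncertain, but we can be confident that the original comparison couldn't separate it from an instrument fault.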